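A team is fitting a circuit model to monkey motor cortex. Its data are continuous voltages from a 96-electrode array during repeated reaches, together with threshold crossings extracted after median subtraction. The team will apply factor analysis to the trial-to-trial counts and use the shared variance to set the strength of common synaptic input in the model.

**Why might the fitted input be too strong?**

Median subtraction leaves locally shared background, which can trigger crossings on several electrodes at once despite convincing waveforms. Factor analysis treats these as shared variance, and the model converts them into synaptic input.

**What should come before fitting?**

Compare each pair's fraction of crossings within ±0.5 ms with chance, about 3% at 30 spikes/s. If excess is widespread, whiten before detection. From the 300 Hz high-passed, median-subtracted voltage X, compute the covariance C = EΛEᵀ and W = E(Λ + εI)^(−1/2)Eᵀ, where ε stabilizes tiny eigenvalues. Mark events beyond 3σ in WX, then recompute C and W from X without them, so that spikes do not shape the correction. Apply W to all of X, detect at an initial −6σ and discard deflections beyond 20σ.

**When are the new counts usable?**

The method rests on limited qualitative evidence, so check that excess coincidences largely vanish while waveforms and rates persist. If rates fall, compare at matched rates. Drift and multiunit pooling can still enlarge shared variance.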